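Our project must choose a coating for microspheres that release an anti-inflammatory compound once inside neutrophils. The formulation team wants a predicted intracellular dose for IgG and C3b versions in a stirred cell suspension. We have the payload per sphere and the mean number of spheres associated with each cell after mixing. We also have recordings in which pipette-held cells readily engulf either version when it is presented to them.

Predicted dose will equal payload per sphere times associated spheres per cell times the internalized fraction, f. We will not take f from the recordings. Pipette presentation can conceal the poorer internalization of bound C3b particles in suspension, which would inflate that formulation's dose.

To measure f, spheres will carry a covalently attached Atto647 oligonucleotide and density-matched coatings below the uptake plateau, alongside uncoated controls. We will shake about ten per cell in serum-free medium at 37°C for 10–25 minutes. Chilled halves will receive buffer or 1 µM complementary BlackBerry Quencher oligonucleotide and be fixed after ten minutes on ice.

Flow cytometry will give f = (Q/U − r)/(1 − r). Here Q/U is quenched over unquenched background-subtracted mean fluorescence across all neutrophils, and r is that ratio for free spheres. The calculation assumes that internalization preserves brightness.

Doses will be compared within donors, with association remeasured under these same conditions. Because drug-loaded spheres may behave differently from ordinary beads, confocal imaging will confirm their location before we select a coating.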